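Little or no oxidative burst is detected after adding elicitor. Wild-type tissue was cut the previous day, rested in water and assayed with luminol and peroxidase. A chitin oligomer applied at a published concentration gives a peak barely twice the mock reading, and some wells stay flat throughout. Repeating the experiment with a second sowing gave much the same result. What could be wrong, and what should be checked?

The likeliest problem is the chitin preparation. Run it beside 100 nM flg22, and add about 10 µM hydrogen peroxide to tissue-free assay mix.

1. If flg22 works, suspect short, deacetylated or undissolved oligomer. Try fresh, fully acetylated heptamer or octamer at 1 and 10 µM. Chitin bursts are often modest, so substitute L-012 for luminol if necessary.
2. If peroxide gives little light, remake the mix with 100 µM luminol and 20 µg/mL peroxidase, avoiding acidic buffers.
3. If only peroxide works, suspect the tissue. Cut expanded leaves from unstressed plants with a sharp punch, and replace the resting water without bruising or drying the discs.

Use 8 to 12 replicates and read immediately for 40 minutes, because chitin responses peak early. If ROS stays marginal, check MAP kinase phosphorylation at 10 minutes. If you are using roots, their chitinases may also be cutting up the oligomer, so try the inhibitor acetazolamide at 1 mM, for 30 minutes beforehand and during the assay, beside solvent controls.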